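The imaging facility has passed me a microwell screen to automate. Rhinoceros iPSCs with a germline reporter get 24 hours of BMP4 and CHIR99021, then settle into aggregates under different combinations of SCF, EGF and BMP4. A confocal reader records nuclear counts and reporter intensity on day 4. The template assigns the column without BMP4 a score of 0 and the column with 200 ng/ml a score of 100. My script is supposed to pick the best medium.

Scores like these arise by subtracting one column's signal and dividing by the difference between the two reference columns. That builds in the belief that aggregate BMP4 increases induction. But these cells have already seen BMP4 alongside a WNT agonist, and in some lines adding more then lowers germ cell formation. If ours is one, the denominator turns negative and my script ranks the media backwards.

I will drop that scaling and ask for undifferentiated and reporter-free cells, imaged with identical settings, to fix the intensity threshold. Then I can report the positive fraction and positive live cells per aggregate for every medium, adding a viability dye if needed.

The layout also has to let zero win. I want it crossed with the same SCF and EGF combinations as every other BMP4 level, with equal replication. Preinduction keeps its BMP4, since the cells still need that signal to specify.

There is little evidence on how many lines behave this way. I will request an independent repeat and germ cell marker staining before recommending a medium.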